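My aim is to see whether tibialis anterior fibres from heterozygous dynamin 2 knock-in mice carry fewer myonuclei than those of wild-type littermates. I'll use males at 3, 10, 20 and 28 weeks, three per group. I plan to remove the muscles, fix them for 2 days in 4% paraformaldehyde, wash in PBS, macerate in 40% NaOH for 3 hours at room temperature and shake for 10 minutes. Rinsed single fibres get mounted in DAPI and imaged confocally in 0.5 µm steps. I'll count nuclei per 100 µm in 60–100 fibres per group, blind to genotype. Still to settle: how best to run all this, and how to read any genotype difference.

I'm starting with what alkali maceration relies on: well-fixed fibres that hold their nuclei while the connective tissue dissolves. It works on ordinary rodent limb muscle, and heterozygous dynamin 2 knock-in muscle should be similar enough. I'd expect smaller fibres, without the extensive necrosis or fibrosis that would make the recovered ones badly unrepresentative.

Counting per 100 µm also assumes that a given length means the same thing in both genotypes. A fibre fixed 10% shorter shows about 11% more nuclei per unit length, so could contraction create a difference? To mimic a 20% deficit, mutant sarcomeres would have to be consistently 25% longer. Excised muscles do shorten, but these are the same muscle from littermates, handled identically, and I see no reason for a genotype bias approaching that size. It would matter only for a difference of a few percent, and measuring striation spacing in the same images would settle it.

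DAPI will also stain any satellite or interstitial cells that remain attached. Maceration removes most surrounding tissue, and satellite cells make up only a few percent of adult fibre-associated nuclei, though somewhat more at three weeks. They are unlikely to explain a substantial deficit.

I'd go ahead as planned. I'd fix the muscles at a consistent length, process littermates together, rinse out the alkali thoroughly, and image the full depth of straight, intact segments away from endplates and tendon ends. I'd take 20–33 fibres per mouse, record width and sarcomere spacing, and compare mouse means, recognising that three animals will resolve only fairly large effects. A consistently lower mutant count can be read as fewer myonuclei per length of fibre. If volume per nucleus is unchanged, nuclear number is tracking smaller fibre size, without showing which causes which. A deficit at three weeks suggests impaired early accretion, while a widening gap suggests reduced later addition or loss.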